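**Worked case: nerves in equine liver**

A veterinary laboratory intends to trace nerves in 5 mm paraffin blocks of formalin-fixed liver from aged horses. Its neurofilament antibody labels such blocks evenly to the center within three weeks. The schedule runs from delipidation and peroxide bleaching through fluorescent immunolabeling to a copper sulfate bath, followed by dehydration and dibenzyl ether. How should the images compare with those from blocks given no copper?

Poor penetration is the obvious fear in so thick a specimen, but this antibody reaches the center in the time stated.

More important is that a quencher is applied to a specimen already carrying its reporter. Both wanted and unwanted fluorescence are then exposed, and contrast improves only if the unwanted kind suffers more.

The reporter here is the dye on the nerves, and the intended target is liver pigment. In human blocks cleared in solvent, late copper can dim both, probably because it acts on bound fluorophores. The reasonable expectation for horse is therefore a darker background with weaker nerves, so that fine branches could vanish and innervation be underestimated. This remains a suspicion: the species is different, findings vary between laboratories, and the size of the loss is unknown.

The schedule should place copper between bleaching and the first antibody. Rinse out the peroxide, then shake the blocks gently for three hours, in darkness at room temperature, in 10 mM copper sulfate and 50 mM ammonium acetate at pH 5. Follow with two hour-long PBS washes and an overnight wash. In human material, the benefit persists through weeks of labeling and clearing.

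Verify this on matched pieces with and without pretreatment, including some without primary antibody. Under identical imaging settings, background should fall while background-subtracted nerve signal holds, at both surface and center.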